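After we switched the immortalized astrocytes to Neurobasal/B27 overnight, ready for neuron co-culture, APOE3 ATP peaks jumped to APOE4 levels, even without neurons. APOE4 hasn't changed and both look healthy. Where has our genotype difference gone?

Assuming your old medium contained serum, its removal has probably masked the difference. In immortalized astrocytes, serum withdrawal can boost calcium entry and store release in APOE3 cells within minutes, while APOE4 barely changes. Losing lipoproteins is the likely trigger, and B27 doesn't substitute for them.

This may not hold for every line, so return some coverslips to medium with 10% FBS for at least five minutes and see whether APOE3 peaks fall. Keep serum in the washes, bath and freshly made ATP, since plain saline can itself erase the gap. Subtract background.

If that fails, rule out a ceiling, since both lines could now be saturating the dye or the response. Run ATP from about 0.3 to 100 µM, finishing with ionomycin. If ATP peaks approach the ionomycin signal, use less ATP or a lower affinity dye.

Then put both lines overnight into the old medium, the old base with B27 replacing serum, Neurobasal/B27, and Neurobasal/B27 plus your usual serum, and record each with matching supplements. If adding serum restores the gap, withdrawal is responsible. If the gap survives in the old base with B27, blame Neurobasal, whose salts and amino acids differ. If it survives only in the old medium, suspect B27. Switch some cells back for two days to check for slower recovery.

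For co-culture, try growing in Neurobasal/B27 and adding 10% FBS just for recording, checking that the neurons tolerate it. BrainPhys or N2 alone is unlikely to help, as both lack lipoproteins. Keep astrocyte-only controls in each medium, and check again after several days.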